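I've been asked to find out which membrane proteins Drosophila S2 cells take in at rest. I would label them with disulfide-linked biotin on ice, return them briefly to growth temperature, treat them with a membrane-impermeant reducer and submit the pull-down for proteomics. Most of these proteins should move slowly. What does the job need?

Surface biotin that escapes reduction reads as internalized protein, so my slow movers are most vulnerable. The leftover varies between labs. I'll measure mine in stripped cells that were never warmed and compare it with uptake, meaning warmed minus never-warmed signal.

If it matters, I'll cover it with free streptavidin on cold, intact cells and wash thoroughly before lysis. That works in HeLa, so in fly cells I'll check that background falls and corrected uptake stays put. Masked or not, I'm subtracting peptide areas from an identically handled, never-warmed sample.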